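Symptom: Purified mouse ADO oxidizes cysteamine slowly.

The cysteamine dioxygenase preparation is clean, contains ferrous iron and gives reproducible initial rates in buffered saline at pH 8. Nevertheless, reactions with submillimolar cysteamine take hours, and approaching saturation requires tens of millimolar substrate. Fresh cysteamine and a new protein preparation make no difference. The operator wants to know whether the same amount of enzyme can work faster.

Reformulate the assay with 55% glycerol by volume. Repurifying will not help, because even healthy ADO is slow in ordinary buffer. Despite the added viscosity, expect rates about seven times higher well below KM and two to three times higher at saturation. The likely explanation is that glycerol moves cysteamine from thiolate-only attachment to productive coordination through its amine as well.

For each milliliter, mix 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate occupy the remaining 222 µL. Deduct any glycerol arriving with the protein. Equilibrate with air at 25 °C, add enzyme, and initiate with cysteamine. Continue aerating gently, as oxygen enters this mixture slowly.

If activity stays low, check the composition. A customary 5–10% glycerol offers little benefit, while sucrose, PEG-200 and carrier BSA suppress turnover.

This remedy has little independent confirmation, and concentrations above 55% are untested. Verify it at 0, 40 and 55% against enzyme-free controls. Measure hypotaurine with matched standards, because oxygen can be consumed without yielding product, and hold glycerol constant thereafter.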